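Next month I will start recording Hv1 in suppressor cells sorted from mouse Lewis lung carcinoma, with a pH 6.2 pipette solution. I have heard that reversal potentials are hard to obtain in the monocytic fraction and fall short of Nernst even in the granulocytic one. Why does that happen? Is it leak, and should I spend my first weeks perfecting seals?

The cause is unsettled. Monocytic cells have about a third of the granulocytic current density, often under 100 pA in total, which seems too little for dependable tails. Granulocytic reversals move about 40 mV per pH unit rather than 59. Leftover leak might contribute to both problems, and proton depletion during the prepulse might flatten the slope, but neither is proven. Better seals are therefore no guaranteed cure.

Give a few monocytic cells short and 500 ms prepulses, with and without ClGBI. Keep reversal as a test if you see clear, blockable tails that follow bath pH.

Otherwise, sweep from −60 to +150 mV in two seconds. Remove from every sweep the line fitted to its −60 to −30 mV segment, and measure near +145 mV. Lower bath pH from 7.4 through 6.4, 6.2 and 5.7, then return, looking for reversible suppression. End with 200 µM ClGBI, which takes away roughly three quarters. Call the current Hv1 on gating and block together, and say that selectivity went unmeasured.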